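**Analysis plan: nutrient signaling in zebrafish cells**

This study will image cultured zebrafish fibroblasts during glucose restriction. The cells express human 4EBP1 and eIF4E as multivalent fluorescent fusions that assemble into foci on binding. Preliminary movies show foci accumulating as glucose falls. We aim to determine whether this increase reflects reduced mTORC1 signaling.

The customary first test would be to dismiss any response that persists with T37A/T46A/S65A/T70A. We will not apply that rule, because this mutant can itself gain foci under mTORC1 inhibition. Our constitutive control will instead have all 4EBP1 serines and threonines converted to alanine, with the less studied RAIP-to-alanine variant in reserve. It will qualify only if expression-matched cells score equally high with and without Torin1. Since reports are inconsistent and may not extend to fish, we will also measure the four-site mutant's Torin1 response.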